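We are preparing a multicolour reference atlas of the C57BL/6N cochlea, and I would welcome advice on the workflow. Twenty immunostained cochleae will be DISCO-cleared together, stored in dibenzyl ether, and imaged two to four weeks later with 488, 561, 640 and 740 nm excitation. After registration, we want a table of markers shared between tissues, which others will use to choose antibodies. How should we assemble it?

A table made straight from those stacks could list your two longest-wavelength markers as shared by the stria vascularis even if neither is there. When stained cochleae from pigmented mice spend more than one to two weeks in dibenzyl ether, almost all develop nonspecific strial fluorescence, probably from the sustained solvent exposure. It is mainly far-red and near-infrared and can be brighter than genuine staining. Averaging twenty specimens will preserve it, because it recurs in the same place.

Make the atlas from cochleae cleared in ethyl cinnamate. Once they are decalcified and stained, run them through 20, 40, 60, 80 and 100% ethanol at room temperature, one hour per bath. Leave them overnight in fresh 100% ethanol, then at least overnight in ethyl cinnamate. Transparency is somewhat lower, but labelling is more reliable, and signal and background can persist unchanged for up to several weeks.

Carry no-primary controls through the same schedule, imaging them initially and with the atlas specimens at matched settings. Reject strial fluorescence that increases in them, and compile your table from the labelling that remains.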